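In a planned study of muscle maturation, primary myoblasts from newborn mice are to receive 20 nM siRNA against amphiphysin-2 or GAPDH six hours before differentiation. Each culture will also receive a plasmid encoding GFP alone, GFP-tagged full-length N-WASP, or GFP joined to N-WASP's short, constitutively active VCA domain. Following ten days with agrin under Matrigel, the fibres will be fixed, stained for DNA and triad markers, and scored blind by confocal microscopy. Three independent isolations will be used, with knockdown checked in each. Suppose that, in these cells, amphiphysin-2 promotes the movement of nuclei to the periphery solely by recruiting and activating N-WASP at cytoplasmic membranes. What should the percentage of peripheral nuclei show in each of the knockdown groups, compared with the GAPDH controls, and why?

Compared with GAPDH controls, amphiphysin-2 knockdown should lower the percentage of peripheral nuclei with GFP alone, and it should stay low with full-length N-WASP. GFP-VCA should restore it towards control levels.

Full-length N-WASP is autoinhibited, so supplying more achieves little when the protein that recruits and activates it is missing. The isolated VCA domain lacks that inhibition and stimulates Arp2/3-dependent actin assembly directly, bypassing amphiphysin-2. Rescue may be incomplete because VCA is not concentrated at the normal membrane sites.

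GFP-VCA is roughly 40 kDa, small enough to enter nuclei, so could it act through gene expression instead? It would have to switch on a separate route for moving nuclei, and nothing here suggests one. Passive entry also leaves plenty in the cytoplasm, where it supplies the very activity that is supposed to be missing, and the GAPDH cultures with GFP-VCA would reveal any general effect on positioning. The prediction is unchanged: rescue by VCA but not by full-length protein, consistent with N-WASP acting downstream of amphiphysin-2.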